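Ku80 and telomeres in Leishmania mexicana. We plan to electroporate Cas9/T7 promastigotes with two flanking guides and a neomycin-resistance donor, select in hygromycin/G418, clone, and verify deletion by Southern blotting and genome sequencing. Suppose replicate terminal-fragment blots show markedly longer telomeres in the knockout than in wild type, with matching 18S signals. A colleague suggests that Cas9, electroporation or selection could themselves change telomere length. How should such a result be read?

I first ask whether the procedure offers a credible route to markedly longer telomeres. Cas9 is directed to the Ku80 flanks, electroporation is a brief stress, and hygromycin and G418 act on translation. None is an obvious cause of sustained telomere extension, and sequencing should reveal major unintended edits. Ku, by contrast, binds chromosome ends and regulates their maintenance, with its loss shortening telomeres in some organisms and lengthening them in others.

Cloning gives me slightly more pause, because Leishmania telomeres vary and drift, and a clone samples one cell's lengths. But I would expect that to shift individual fragments more readily than to move the whole distribution markedly upward. Matching 18S signals argue against unequal loading, although the evidence for length is the fragments' slower migration.

I would read the result as telomere elongation caused by Ku80 loss, implying that Ku80 normally restrains telomere length in L. mexicana. The colleague's explanation is possible but unlikely. Running the Cas9/T7 parent at a similar passage and an independent clone or add-back would strengthen the attribution, bearing in mind that an add-back may need many generations to shorten telomeres. The blots would not distinguish telomerase action from recombination.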